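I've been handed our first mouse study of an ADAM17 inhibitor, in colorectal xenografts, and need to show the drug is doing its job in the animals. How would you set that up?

I'd show that shedding of ADAM17 substrates falls in the tumour at the drug levels you achieve, using a short pharmacodynamic study before the efficacy experiment. Tumour shrinkage alone won't establish the mechanism.

First confirm in culture that your line releases amphiregulin or TNFR1 and that the drug suppresses this. Then give vehicle or one of three doses for three to five days to mice with 200 to 300 mm³ tumours. Collect plasma and tumour from four or five mice per group at about 2 hours after the last dose, and again at trough.

Measure drug in both, and the shed substrate by human-specific ELISA, which makes the signal tumour-derived. Normalise plasma values to tumour weight. If they are undetectable, use fluid spun from fresh tumour, since whole lysate mixes cleaved and uncleaved protein. Snap-freeze another piece immediately for phospho-EGFR, but don't rely on phospho-ERK in KRAS or BRAF mutant lines.

For a quick, repeatable systemic check, stimulate blood with PMA and measure how well neutrophils retain CD62L. TNF release 90 minutes after LPS in separate mice is a robust alternative. Both require activity against mouse ADAM17, so check that first, especially with an antibody.

Take forward the lowest tolerated dose that holds suppression through trough, and repeat the measurements at the efficacy endpoint.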